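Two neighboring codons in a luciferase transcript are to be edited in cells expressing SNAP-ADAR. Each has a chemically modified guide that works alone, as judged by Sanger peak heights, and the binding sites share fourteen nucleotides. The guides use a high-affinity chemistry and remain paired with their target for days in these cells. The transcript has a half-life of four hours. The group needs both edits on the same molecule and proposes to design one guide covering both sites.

Double editing with overlapping guides requires successive visits to one transcript. Ordinary short SNAP-ADAR guides appear to leave quickly, which usually makes redesign premature. For release rate k and transcript decay rate d, the probability that a guide leaves before the transcript decays is k/(k+d). Here binding lasts days and transcripts last hours, so k is much smaller than d and that probability is small. The first guide therefore excludes the second, and staggering cannot free the transcript. Design the dual-site guide as proposed, and confirm double editing by sequencing individual amplicons.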